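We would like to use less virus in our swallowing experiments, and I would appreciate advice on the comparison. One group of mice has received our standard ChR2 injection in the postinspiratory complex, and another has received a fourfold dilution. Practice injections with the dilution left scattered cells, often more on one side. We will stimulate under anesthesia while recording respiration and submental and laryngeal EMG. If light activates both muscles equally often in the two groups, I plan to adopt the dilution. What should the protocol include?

Your proposed test could approve a dilution that evokes no swallows at all. With scattered, unbalanced expression, light can still recruit both muscle groups, possibly without fully engaging the swallow pattern generator. The larynx then peaks first, and the bursts last only while the light is on. Base your decision on sequence and duration.

1. Collect water swallows from every mouse as its timing standard. Reassess anesthetic depth in any that do not respond.
2. Use five pulse lengths spanning 40 to 200 ms, with 25 repeats each. Distribute them over the breath similarly in both groups, because inspiration and early postinspiration favor swallowing.
3. Measure the lag by taking the time of the laryngeal peak minus that of the submental peak.
4. See whether the response survives the end of a brief pulse. Within each animal, fit burst duration against pulse duration for each kind of response, since pooling kinds would blur their slopes.
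5. Reserve "swallow" for responses with a positive lag that outlast brief pulses and have an essentially flat slope. Use "atypical mixed" for clear bursts in both muscles with a negative lag and a rising slope. Use "laryngeal activation" for predominantly laryngeal activity that follows the pulse, and "no response" when nothing is evoked. Mark uncertain trials, particularly those with faint submental activity.
6. Make sure the water swallows pass your timing criteria. Allow optical swallows to be roughly a third shorter and considerably weaker.
7. Count left and right labeled neurons on blinded sections. Examine response type against total and asymmetry, and describe mice with atypical responses on their own.

Adopt the dilution only if true swallow probability holds up without a shift toward atypical responses. Support for the reversed pattern is still limited, and nobody can give you a reliable minimum cell count. To probe whether imbalance contributes, illuminate one side and then both in strongly expressing mice.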